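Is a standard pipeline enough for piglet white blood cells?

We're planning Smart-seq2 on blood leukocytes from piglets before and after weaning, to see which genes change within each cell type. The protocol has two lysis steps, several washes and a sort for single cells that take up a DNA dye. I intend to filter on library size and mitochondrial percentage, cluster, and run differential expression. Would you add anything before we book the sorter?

Sorted leukocytes can bring haemoglobin RNA into their wells even after thorough lysis and washing. In mouse blood this can affect a large minority of wells that pass QC, so filters like yours won't deal with it. The rate in piglets may differ, but checking costs little, and a heavy globin load could skew your weaning comparison.

At the sorter, leave some wells on each plate without a cell. Once you have counts, do the following.

1. Find the alpha- and beta-globin genes in your pig annotation. For each well, average log(normalised CPM + 1) over those genes.
2. Save the raw globin count and its proportion of the library as well, since "positive" can mean just a few reads.
3. Graph these against piglet, plate and weaning status to see whether globin lines up with your comparison.
4. Look at the empty wells. Globin at about the level of the cell wells suggests background, so tighten up handling and apply background correction. Clean empties still leave open the possibility of free RNA in the sort droplet. If only a subset of cell wells is heavily affected, try gating out a pig red-cell surface marker next time. That is the counterpart of Ter119 exclusion in mice, whose benefit has yet to be shown.
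5. If there's hardly any globin, or very few wells have it, carry on with your original pipeline.

If it's both widespread and substantial, the most important thing is to resist deleting all those wells. Keep any that are identifiable leukocytes with decent depth outside the globin genes. In mice, the main cell types still resolve in the expected proportions with such wells left in.

Turn the score into a covariate, using categories split at the dips in your histogram, or the continuous value if it has no dips. Don't interpret categories as numbers of red cells. How much the covariate buys you is an open question, so fit the weaning model both with and without it. Finally, refit on wells with no globin, and report as your findings the changes that survive all three fits.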